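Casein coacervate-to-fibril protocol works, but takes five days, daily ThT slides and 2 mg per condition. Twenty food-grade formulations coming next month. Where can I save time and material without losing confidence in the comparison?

The biggest saving is to replace daily slides with one ThT plate assay running all twenty formulations together, and keep your full protocol for the finalists.

1. Validate the small format this month. Run your standard, a fast and a slow condition at both scales, and check that the ranking by bulk ThT holds, since surfaces affect nucleation more in small wells. Include wells given ThT only at the end to check that the dye doesn't alter the outcome.

2. Cut the volume while keeping the concentration. Use 25 µL in triplicate in a black, clear-bottom, low-binding 384-well plate. At 10 mg/mL, for example, that is 0.75 mg per formulation. Seal it well and fill the outer wells with water.

3. Let the reader collect the kinetics. Use 20 µM ThT, excitation at 440 nm and emission at 485 nm, reading from below every 30 minutes at your usual temperature. If you can't book it for five days, incubate elsewhere and read two or three times daily.

4. Keep the controls. Use one casein batch, randomise positions and include your standard on every plate. Give each formulation a protein-free blank, since gums and food colours can alter the signal. Spike flat wells with preformed fibrils at the end, because quenching by ingredients such as polyphenols can mimic inhibition.

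5. Image directly in the plate, once at the start to confirm coacervation and again at the end. Don't require droplets to brighten or change shape, since they may stay round and look equally bright while fibrils form. If images and reader disagree, check by TEM. Rank by time to half-maximal whole-well signal, which depends less on formulation than brightness does, and list any that haven't plateaued separately.

6. Confirm the best three or four and one poor performer with fresh preparations in your original protocol, adding bulk ThT readings for timing and TEM or AFM to verify fibrils.

You can stop at day three if the pilot shows that the ranking is settled by then. I'd avoid extra heat, shaking or seeding, which can reorder the formulations. If the plate doesn't reproduce the full-scale ranking, use smaller sealed tubes, read bulk ThT on daily aliquots and make slides only on days 0, 3 and 5.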